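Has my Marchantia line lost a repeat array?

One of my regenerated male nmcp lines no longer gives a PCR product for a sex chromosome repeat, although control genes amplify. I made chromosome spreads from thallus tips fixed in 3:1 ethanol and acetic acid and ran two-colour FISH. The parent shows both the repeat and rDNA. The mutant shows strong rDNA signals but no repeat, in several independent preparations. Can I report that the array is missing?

The usual reading is that no signal means no target, and its weakness is that preparation can hide a target that is still there. That happens when formaldehyde fixation suitable for wild type suppresses FISH detection in a mutant such as nmcp. Your spreads were fixed in ethanol and acetic acid, however, so formaldehyde crosslinking cannot be responsible and there is nothing to titrate. The parent validates the probe, rDNA shows that the mutant chromosomes hybridize, and PCR agrees. Go ahead and report loss of the array, within your assays' detection limits.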